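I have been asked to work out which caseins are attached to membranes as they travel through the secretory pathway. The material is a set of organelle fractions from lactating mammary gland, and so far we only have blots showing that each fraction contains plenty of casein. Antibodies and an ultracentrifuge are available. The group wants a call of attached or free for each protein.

My reflex would be carbonate at pH 11.2, but these organelles are packed with aggregated casein. Carbonate leaves a small share of their contents behind, even when reinforced with saponin, DTT and 1 M KCl. Some of that share floats, so a gradient would not save me from a false call.

I need to disperse the contents while opening the membranes. I will bring 100 µg of protein to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. After 30 minutes at 4°C, I will spin at 110,000 g for an hour, wash the pellet, and float it from 60% sucrose beneath 40% and 10% layers at 35,000 g for 15 hours.

A floating casein counts only if calnexin accompanies it and essentially all the soluble marker protein disulfide isomerase has reached the supernatant. The support for this recipe is qualitative and comes from rat, so I will check both markers beside an unpermeabilised sample.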